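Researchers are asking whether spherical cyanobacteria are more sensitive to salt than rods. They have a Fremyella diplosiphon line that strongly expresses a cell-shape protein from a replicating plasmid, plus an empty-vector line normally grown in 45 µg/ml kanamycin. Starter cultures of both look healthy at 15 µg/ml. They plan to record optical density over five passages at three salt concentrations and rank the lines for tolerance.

**Question 1: What must be settled before any salt is added?**

They need a kanamycin level that the spherical line can endure indefinitely. It may be only 4 or 5 µg/ml, a tenth of the routine amount, or less. Antibiotic pressure likely drives up plasmid number and with it the shape protein. Any resulting deaths would be misread as salt sensitivity.

**Question 2: Don't the healthy starters show that 15 µg/ml is safe?**

No. Lysis can appear a few passages later, and the true limit may be around a quarter of what first supports growth.

**Question 3: How should they proceed?**

They should move stocks to 3 µg/ml and, without added salt, test successive halvings from 45 to about 1.4 µg/ml for five passages. Pink or blue supernatant after pelleting disqualifies a dose. Evidence beyond BolA is sparse, so this check matters. Plasmid-free cultures will show whether selection still works, and frequent plasmid checks are needed if it does not. Once an immunoblot confirms overexpression at a stable dose, both lines can enter the salt experiment at that concentration.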